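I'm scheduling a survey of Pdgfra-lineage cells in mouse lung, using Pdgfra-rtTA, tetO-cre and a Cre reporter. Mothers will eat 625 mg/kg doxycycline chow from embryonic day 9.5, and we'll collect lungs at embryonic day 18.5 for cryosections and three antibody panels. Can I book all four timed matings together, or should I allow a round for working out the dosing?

You're dosing one animal to label another, so it is fair to ask whether the drug arrives. Cells that escape marking make a population look smaller, as happens in freshly injured hearts, where an activation reporter misses most activated fibroblasts, probably because it is slow to appear.

For this mouse system, the trouble comes after birth. Pups then depend on milk, which probably provides too little doxycycline, and labelling from birth calls for injecting them as well as feeding the mother. Your entire window, including collection, falls within pregnancy. The drug reaches the embryos across the placenta, and maternal chow alone is effective for prenatal induction with this driver.

Book the four matings together, with no extra round to compare routes. Change each female's food on day 9.5, keep it available throughout, and collect on day 18.5 as planned.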